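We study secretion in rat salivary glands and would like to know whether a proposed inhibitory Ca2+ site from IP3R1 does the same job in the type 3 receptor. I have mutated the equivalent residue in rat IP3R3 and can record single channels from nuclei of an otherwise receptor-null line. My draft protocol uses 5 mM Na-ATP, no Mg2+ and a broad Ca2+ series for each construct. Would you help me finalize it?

First find out how much ATP your receptor needs. In human type 1 channels, saturating free ATP can hide a loss of Ca2+ inhibition, and adjusting IP3 does not expose it. Working at 100 µM suits that subtype because its EC50 is around 150 µM, but ATP affinity differs among subtypes.

1. Titrate Mg-free ATP on wild-type IP3R3 at fixed IP3 and a submaximally activating Ca2+ concentration. Fit open probability to obtain the EC50.
2. Compare the constructs near that EC50. Keep 5 mM as a second condition, checking from your titration whether it saturates.
3. Cover 0.05 to 300 µM free Ca2+, including 30 and 100 µM, and go higher if inhibition is incomplete. Use a chelator and measure free Ca2+ at every ATP concentration.
4. Put most recordings on the wild-type downslope and fit it separately from activation. Extra mutant activity there, with a normal upslope, supports an inhibitory role.
5. Repeat any difference at higher IP3, and include an IP3-free control.

Masking has not been established for rat type 3 channels, but these paired conditions will test for it.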